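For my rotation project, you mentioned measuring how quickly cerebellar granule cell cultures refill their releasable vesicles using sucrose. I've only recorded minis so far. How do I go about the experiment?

You empty the releasable pool with one sucrose application, then give a second after a variable delay to see how much has returned. Start from your mini setup, holding at −70 mV with 0.5 µM TTX and 10 µM gabazine. Add 0.5 M sucrose to that same external and deliver it through a fast perfusion barrel covering the cell and its dendrites, with normal external flowing between applications. A puffer pipette will do for practice, but clears too slowly for short intervals.

Begin with single 4 s applications. You should see a burst of minis merging into an inward current that decays to a plateau. If it doesn't, move closer or apply for longer. Then give pairs with gaps of 1, 3, 10, 30 and 60 s, measured from the end of the first application. Shuffle the order and rest 90 s between pairs.

Save the whole trace, the perfusion trigger and a 5 mV test pulse about 100 ms before each application, since sucrose can raise series resistance and shrink the second response. With small granule cell currents this is probably minor, but check that current times resistance stays within a few millivolts. Subtract the plateau, integrate each transient, and plot the second charge divided by the first against the gap. An exponential fit gives the recovery time constant, your estimate of refilling speed. Discard pairs once the first response or the series resistance just before it drifts over 20%, and aim for 10 to 15 cells across three cultures.

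Granule cells are small and easily dislodged, so keep the flow gentle and start it before sealing. If they won't last the series, run two or three intervals per cell, always including 10 s for comparison.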